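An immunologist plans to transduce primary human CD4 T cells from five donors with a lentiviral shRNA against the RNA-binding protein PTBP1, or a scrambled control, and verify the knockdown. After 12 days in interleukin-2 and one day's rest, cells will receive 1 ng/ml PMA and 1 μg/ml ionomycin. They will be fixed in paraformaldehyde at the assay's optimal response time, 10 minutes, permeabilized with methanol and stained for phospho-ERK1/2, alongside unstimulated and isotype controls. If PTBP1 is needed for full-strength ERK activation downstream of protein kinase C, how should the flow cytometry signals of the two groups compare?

The PTBP1 knockdown cells should give a weaker phospho-ERK1/2 signal than the scrambled controls after stimulation. Their histogram should shift less far from the unstimulated baseline, giving a lower median fluorescence, a smaller responding fraction, or both. Unstimulated cells should be low in both groups, as should the isotype controls.

PMA activates protein kinase C and RasGRP directly, bypassing the T cell receptor and driving the Ras–Raf–MEK–ERK cascade. If PTBP1 is needed for that pathway to work at full strength, depleting it will leave less ERK phosphorylated. Some response should remain because knockdown is partial.

A single time point could in principle confuse a slow response with a small one. However, PMA induces ERK phosphorylation within a few minutes and tends to sustain it, and 10 minutes is the assay's optimum, so a modest lag would have little effect. Nothing here suggests a large delay, and a reduced maximum would be visible at this time. Comparing each donor's paired samples should therefore show a smaller stimulated increase after knockdown.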